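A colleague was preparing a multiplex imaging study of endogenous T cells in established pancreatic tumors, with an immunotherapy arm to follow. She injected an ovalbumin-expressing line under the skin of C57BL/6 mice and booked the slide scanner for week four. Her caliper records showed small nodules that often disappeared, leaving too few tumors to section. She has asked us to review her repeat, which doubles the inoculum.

A larger inoculum still faces the early CD8 response that probably cleared those nodules. She should inject 2.5–5 million cells and give one intraperitoneal dose of 200 µg depleting anti-CD8, such as clone 2.43, that same day. This can let tumors establish in every mouse.

Her sections need not be short of T cells. By about three weeks, CD8 cells recover, infiltrate abundantly and express exhaustion markers, probably because the tumor keeps supplying antigen as the antibody fades. She should confirm depletion in blood within a few days, follow recovery weekly with a noncompeting staining antibody, and section only after the cells return. The evidence comes from one model, so she should first compare take, growth and infiltration against an isotype control.

The immunotherapy arm needs undepleted mice given identical treatment, with tumor-specific CD8 cells from both groups stained for the residency marker CD103. Briefly blocking the implantation response can prevent later cures by radiation plus anti-CTLA4. Starting that combination three weeks after anti-CD8 is untested, and a crowded section cannot establish normal responsiveness.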